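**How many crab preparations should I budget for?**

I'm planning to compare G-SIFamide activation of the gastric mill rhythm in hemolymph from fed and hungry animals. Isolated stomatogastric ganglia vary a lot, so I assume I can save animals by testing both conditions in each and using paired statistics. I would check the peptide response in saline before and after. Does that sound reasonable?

Budget for two independent groups. In Cancer borealis, meeting 1 μM G-SIFamide in hemolymph once is enough to suppress most gastric mill activation for hours. Your pairs would mainly measure which treatment came first, and balancing the sequence would water down any feeding effect.

The saline checks won't warn you. At 1 μM the rhythm seldom appears anyway, while pyloric speeding continues after desensitization. At 10 μM the check itself desensitizes.

Choose each ganglion's hemolymph at random. Finish your saline and 1 μM saline-peptide controls first, and rinse for 60–90 minutes. Then incubate for 15 minutes in hemolymph alone and 15 in that hemolymph plus 1 μM peptide. Nothing applied afterward belongs in the main comparison.

When scoring, rely on inferior cardiac bursts that last a second or more, accompanied by pyloric pauses and coordinated gastric activity. Requiring neat lateral gastric/dorsal gastric alternation would miss real rhythms. Calculate each ganglion's fraction of rhythmic segments and run an unpaired comparison. The size of the feeding effect is uncertain, so use the variability of your own first exposures to plan numbers.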